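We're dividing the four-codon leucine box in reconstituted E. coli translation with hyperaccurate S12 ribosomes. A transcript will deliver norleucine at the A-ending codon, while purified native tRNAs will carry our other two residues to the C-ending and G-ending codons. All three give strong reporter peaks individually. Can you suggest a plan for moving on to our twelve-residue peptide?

Each peptide peak records which tRNA won a codon, and yours have run unopposed. Once they are mixed, the native G-ending reader may invade the weaker transcript's codon through a C:A mismatch (anticodon first). Your ribosomes tolerate that pair, although they reject G:A.

Keep those ribosomes and replace both natives with transcripts to balance the competition. Since clean separation isn't assured, first charge the three with different leucine isotopologues and compete equal amounts on each codon, without free leucine or its synthetase. Proceed where the intended reader dominates the summed, overlap-corrected signal.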